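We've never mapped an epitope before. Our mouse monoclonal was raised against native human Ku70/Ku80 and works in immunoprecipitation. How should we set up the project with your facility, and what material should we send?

I can't speak for a particular facility, but I'd request hydrogen-deuterium exchange mass spectrometry (HDX-MS), since your antibody may recognize a folded surface or both subunits.

First run a western that resolves Ku70 from Ku80. A clear band suggests a linear epitope, which truncations or overlapping peptides can map more cheaply. Also confirm binding to purified, DNA-free Ku, because immunoprecipitation can work through an associated partner.

For HDX-MS, plan on roughly 0.5 mg of heterodimer and 1 mg of purified, carrier-free antibody, each at 1 mg/mL or more in PBS or HEPES saline without detergent. Include construct sequences, isotype, a gel and any binding data.

Before shipping, agree on amounts, cost and a peptide coverage pilot. Expect protected stretches of sequence, which you can confirm with point mutants.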